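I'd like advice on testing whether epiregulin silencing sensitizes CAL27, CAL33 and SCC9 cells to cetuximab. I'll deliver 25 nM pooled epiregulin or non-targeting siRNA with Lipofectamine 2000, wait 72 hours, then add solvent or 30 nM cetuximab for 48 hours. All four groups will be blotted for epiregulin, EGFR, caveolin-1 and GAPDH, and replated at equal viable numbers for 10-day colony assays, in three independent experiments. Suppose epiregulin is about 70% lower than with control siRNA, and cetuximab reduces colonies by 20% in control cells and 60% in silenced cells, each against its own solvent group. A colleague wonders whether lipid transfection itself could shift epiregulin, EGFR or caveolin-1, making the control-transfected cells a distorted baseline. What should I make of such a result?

Lipofectamine can stress cells and alter membrane trafficking, so your colleague's mechanism is reasonable. However, all four groups receive the same lipid and siRNA dose, cetuximab arrives three days later, and each response is measured against its own solvent group. A shared shift could move the baseline, but to create your difference it would have to act much more strongly in the silenced cells, which is unlikely. Sequence-specific off-target effects are not shared, so those merit confirmation with individual siRNAs or rescue with added epiregulin.

Following the cells through to the count, anything killed or detached during treatment is left behind when you replate equal viable numbers. Your colonies therefore measure the lasting growth capacity of survivors. Reversing the conclusion would require cetuximab to cut viable yield more than twice as steeply in controls as in silenced cells. Understating the sensitization is more likely, and your harvest counts will show this.

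I would read the result as sensitization by epiregulin silencing in each line that shows it. Relative colony survival falls from 0.8 to 0.4, with the effect of silencing alone already divided out. The 70% reduction describes cell-associated epiregulin and supports effective knockdown, while changes in EGFR or caveolin-1 would be clues to mechanism. Non-targeting siRNA is the correct baseline, and untransfected cells are needed only if you also want to describe what transfection itself does.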